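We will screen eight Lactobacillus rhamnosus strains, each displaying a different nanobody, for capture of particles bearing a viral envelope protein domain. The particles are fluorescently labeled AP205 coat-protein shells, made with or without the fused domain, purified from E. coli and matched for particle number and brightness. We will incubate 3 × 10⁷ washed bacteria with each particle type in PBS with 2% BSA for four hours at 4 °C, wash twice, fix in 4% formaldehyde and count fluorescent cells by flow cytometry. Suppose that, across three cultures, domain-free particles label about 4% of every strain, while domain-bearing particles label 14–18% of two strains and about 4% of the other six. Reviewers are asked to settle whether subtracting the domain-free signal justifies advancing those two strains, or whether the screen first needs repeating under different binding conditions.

Subtraction leaves 10 to 14 percentage points, or about 3.5 to 4.5 times background, across three cultures. I want to know whether anything other than nanobody binding would produce that pattern.

If the two strains were simply sticky, or clumped so that each event carried more particles, they should also pick up more domain-free shells, and they do not. If the domain made particles adhere to the bacterial wall, or made them aggregate and pellet with the cells, I would expect the other six strains to rise too, and they do not. Number and brightness are matched, and fixation follows washing, so neither offers a good explanation. The signal needs both the domain and a particular strain.

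Could the conditions be distorting this? With far more particles or gentler washing, I would catch weaker binders, but background would climb and could swamp the differences. With far fewer particles or harsher washing, background would fall, but real binders would go with it. Here the background is low and uniform and two strains stand well clear, so the assay is in a useful range. Likewise, warmer or longer incubation might increase binding but would allow growth and turnover of the displayed protein. Four cold hours is a reasonable compromise.

I do notice that most cells remain unlabeled. That could reflect uneven display, nanobodies buried in the wall, limiting particles or the position of the gate. Those would restrict the size of the signal without explaining its selectivity. Multivalent particles can also make a modest affinity look good, but capture of such particles is what the screen asks about. Different conditions might rescue one of the other six, so I would not call them proven nonbinders, yet that would take nothing away from these two.

I am confident the comparison supports domain-dependent capture, and I would advance both strains without repeating the screen.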